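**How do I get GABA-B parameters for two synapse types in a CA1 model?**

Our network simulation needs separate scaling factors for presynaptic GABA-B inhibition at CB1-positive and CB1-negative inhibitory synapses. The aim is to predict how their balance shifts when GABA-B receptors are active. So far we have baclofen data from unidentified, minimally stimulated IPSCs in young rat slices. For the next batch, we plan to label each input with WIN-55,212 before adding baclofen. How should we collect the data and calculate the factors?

Limit the labelling step to two minutes of 1 µM WIN, and let the input recover before adding baclofen. After a typical ten-minute application, WIN persists, so your CB1-positive factor would describe terminals that were already suppressed. That could distort the very balance you want to predict. Antagonist reversal would leave CB1 occupied too.

Use submerged 300 µm slices at 32 °C and 10-12 ml/min. Label inputs by comparing the averaged dip, failures included, with equal spans of baseline. Expect a loss of around 40% in sensitive ones, but don't use that as a maximal CB1 effect in your model. Wash with WIN-free solution for about five minutes, longer if needed, and drop inputs that don't regain a stable baseline.

Then give 10 µM baclofen for five minutes and calculate:

factor = mean IPSC during minutes 3-5 / mean recovered IPSC before baclofen

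Check reversal in 5 µM CGP55845, and average the factors within each class.

The washout rests on little evidence, so compare your factors with some from baclofen-first recordings before fixing them in the simulation.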